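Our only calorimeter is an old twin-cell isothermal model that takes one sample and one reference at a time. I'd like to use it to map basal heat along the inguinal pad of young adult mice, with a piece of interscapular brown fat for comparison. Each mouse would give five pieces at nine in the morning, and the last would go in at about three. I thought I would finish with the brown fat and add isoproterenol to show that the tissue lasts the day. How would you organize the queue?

Keep the whole queue at 37 °C. It is tempting to park the waiting pieces on ice, but six hours there lowers basal heat in mouse inguinal and brown fat, so your map would mix anatomy with storage. The loss arises before the tissue reaches any instrument. BIOPS, the mitochondrial preservation buffer, is no way around it, as brown fat iced in it drops by roughly half. Your closing test would miss this, because that tissue still reacts briskly to isoproterenol.

Cut inguinal pieces of 40–175 mg and a brown piece of 4–22 mg. Weigh them and submerge them at once in warm high-glucose DMEM containing GlutaMAX, HEPES and 1% BSA, where they retain most of their basal output.

Run each in DMEM against a medium-only reference, allowing 30 minutes to equilibrate and 15 to stabilize, or longer if your cell requires it. Express the net signal per gram, and rotate the order of regions between mice.

Put a 37 °C incubator beside the instrument, load a piece every 90 minutes, and have the fifth in by three.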